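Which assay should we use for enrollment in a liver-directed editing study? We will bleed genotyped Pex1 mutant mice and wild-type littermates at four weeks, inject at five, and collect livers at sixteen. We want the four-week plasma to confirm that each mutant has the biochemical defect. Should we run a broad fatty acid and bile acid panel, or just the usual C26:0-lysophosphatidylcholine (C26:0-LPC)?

Best answer: Relying on one lipid becomes risky when an intervention can restore some pools and leave others behind. Liver correction does this in Pex1 mice: total hepatic C26:0 nears normal while C26:0-LPC can remain elevated for months, for reasons still unknown. A much improved animal then looks untreated.

That mismatch requires a correction to have taken place, and your blood is drawn a week before injection. There is no recovery for the marker to miss. You are simply diagnosing an untreated peroxisomal defect, which C26:0-LPC does well. Use the usual single assay, and compare each mutant with the range in its wild-type littermates.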